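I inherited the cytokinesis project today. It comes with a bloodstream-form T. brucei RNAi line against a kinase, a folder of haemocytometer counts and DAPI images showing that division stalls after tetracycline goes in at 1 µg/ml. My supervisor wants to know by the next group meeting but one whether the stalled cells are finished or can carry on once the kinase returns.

My default would be to induce as before and wash, but leftovers from such a large dose could keep the kinase suppressed. I might then call the arrest irreversible without ever having lifted the knockdown.

So I need the least inducer that still stops them completely. Tetracycline tempts me because it is less stable, yet for VSG arrest it takes about 2 ng/ml and reportedly fluctuates more between experiments. Doxycycline near 300 pg/ml gives full arrest and permits recovery. That guidance is from a single line, so my kinase clone gets its own titration.

I'll compare 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml doxycycline with the old induction, in tetracycline-free serum. If 0.1 matches every time and 0.03 doesn't, I use 0.1.

Then I'll try 12 hours at 3×10^5 cells/ml, a 20 ml wash, and at least three days of counts and mRNA under continued selection. Dilution plates against washed, uninduced cells will show how many recover, and reinduction with 1 µg/ml tetracycline will expose escape from RNAi.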